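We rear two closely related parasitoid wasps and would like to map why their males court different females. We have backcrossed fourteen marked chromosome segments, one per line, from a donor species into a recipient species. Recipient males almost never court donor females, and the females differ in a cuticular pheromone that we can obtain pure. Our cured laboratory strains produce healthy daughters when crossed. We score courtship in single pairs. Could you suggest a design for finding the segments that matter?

Most people would offer each line females of both pure species and look for males that accept the donor. That can return nothing even when a segment matters. If rejection depends on several redundant cues, one segment is unlikely to override them all. Your F1 daughters may provide a milder target that lets a partial change show.

Start by offering donor, F1 and recipient females to segment-free males and a few lines. Use F1 females if they are courted sometimes but clearly disfavored, and check that they carry the donor pheromone, since they are unsuitable without it. If donor females attract appreciable courtship after all, you can simply use them. Confirm also that males carrying the whole donor chromosome reverse the ranking, so that you are still measuring the species difference.

For the screen, split every line's males equally between F1 and recipient females, with donor females as a small check at most. The fly criterion is courtship in at least three of 30 minutes, and your pilot should show whether that suits wasps. Budget around 80 males per target per line for 80% power to detect a gap of 25 to 30 percentage points.

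Make the comparison inside each line by calculating the fraction courting F1 females minus the fraction courting recipient females. Apply Fisher's exact test with Holm correction and look for positive values, taking the other lines as your reference. Segments or their markers may depress courtship generally, by half or more in flies, so segment-free males can make ordinary lines look changed.

Follow up hits with recipient females perfumed with donor pheromone or solvent alone. More courtship of the perfumed females ties the shift to that cue.

This approach rests on limited evidence from Drosophila, so let your pilot decide whether it transfers, and retest hits with overlapping segments. A negative line does not rule out its region.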